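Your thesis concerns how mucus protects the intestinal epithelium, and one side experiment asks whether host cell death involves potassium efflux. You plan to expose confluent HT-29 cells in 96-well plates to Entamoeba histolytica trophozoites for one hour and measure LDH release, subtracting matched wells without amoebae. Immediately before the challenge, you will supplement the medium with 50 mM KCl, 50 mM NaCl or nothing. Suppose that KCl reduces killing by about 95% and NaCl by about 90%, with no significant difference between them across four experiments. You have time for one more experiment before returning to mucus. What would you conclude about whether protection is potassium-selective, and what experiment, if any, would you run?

Both salts add about 100 milliosmoles per litre and the same amount of chloride, so it is natural to suspect that they protect through something they share. Hypertonic medium could shrink the amoebae and slow their movement, attachment or nibbling of host cells. Potassium need not be involved at all.

That reading takes for granted that the assay could have shown an extra potassium effect. Once NaCl has removed 90% of killing, only ten percentage points remain. Going from 10% residual killing to 5% is actually a halving, and four experiments could easily miss it. A potassium effect could therefore hide beneath a shared one, and lower concentrations might separate the salts. However, lowering KCl also weakens the intervention. With roughly 140 mM potassium inside the cell, even 55 mM outside leaves an outward concentration gradient. Overlapping curves would thus not exclude efflux, although they would answer the narrower question of whether protection is selective.

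Could the protection itself be false? Matched wells without amoebae account for leakage caused by salt, and this much salt is unlikely to suppress LDH detection by 90%. An effect on the amoebae is more plausible, but equimolar NaCl already controls for the shared part of that.

A sorbitol comparison is tempting, because it would tell you whether osmolarity alone can protect. Yet either result would leave the two salts squeezed against the same ceiling. To compare them, you need concentrations at which NaCl leaves plenty of killing, and these fit on one plate.

Selectivity is unresolved: 50 mM protection clearly does not require added potassium, but near-complete inhibition risks hiding a difference. Run one matched titration of KCl and NaCl at 0, 5, 10, 20, 30, 40 and 50 mM, with replicate wells and amoeba-free blanks at each dose. Call protection provisionally potassium-selective only if KCl protects at clearly lower concentrations, then return to mucus.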